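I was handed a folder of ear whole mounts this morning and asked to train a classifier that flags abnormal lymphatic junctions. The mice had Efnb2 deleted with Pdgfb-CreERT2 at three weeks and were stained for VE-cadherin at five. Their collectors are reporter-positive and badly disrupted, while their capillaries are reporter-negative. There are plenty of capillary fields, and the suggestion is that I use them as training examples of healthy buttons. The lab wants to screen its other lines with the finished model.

Capillaries depend on the collectors they feed, and their buttons can become disordered within two weeks in otherwise unchallenged mice, even with the gene intact. If I label these fields healthy, I may teach the model to overlook damage. I will take healthy examples from tamoxifen-treated control littermates, then check the mutant buttons against their length, spacing and orientation. Nobody knows what fraction is affected, so I cannot label them all abnormal either. I should also warn the lab that flagged capillaries in pan-lymphatic knockouts will not prove a cell-autonomous role.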